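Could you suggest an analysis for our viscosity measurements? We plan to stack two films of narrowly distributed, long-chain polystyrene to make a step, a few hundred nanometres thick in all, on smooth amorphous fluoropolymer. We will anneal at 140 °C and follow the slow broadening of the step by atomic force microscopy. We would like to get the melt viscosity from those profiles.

The standard fit holds the melt stationary at the substrate, but polystyrene slips on this surface even during slow levelling. Theory predicts that, for films like yours, that fit will give a viscosity severalfold too low. One profile cannot reliably distinguish slip from a runnier melt, so you need a reference.

Make an identical step on uncoated silicon, measure the thicknesses of both samples, and anneal them side by side. Describe the height h(x,t) with

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³],

where b is the slip length and v is surface tension divided by viscosity. Fit the silicon profiles with b = 0 to find v. Then hold v and the thicknesses fixed, and fit only b on the fluoropolymer. Above about 100 kg/mol, expect b to plateau near 350 nm, probably because gentle flow leaves a few chains adsorbed.

Check that late profiles collapse against x/t^(1/4). Then report the viscosity as surface tension divided by the silicon v, with b quoted separately.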